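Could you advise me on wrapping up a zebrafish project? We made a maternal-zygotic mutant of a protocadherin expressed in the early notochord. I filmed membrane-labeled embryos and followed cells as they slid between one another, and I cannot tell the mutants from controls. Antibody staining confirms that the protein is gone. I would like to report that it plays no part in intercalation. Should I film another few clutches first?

Spend those clutches on transplants. Which contact wins can depend on how adhesive a cell is relative to its neighbors. Your mutants lack the protein everywhere, so they may remain balanced even with a perfect null.

1. Transplant a few labeled mutant cells into the prospective notochord of wild-type hosts. Include wild-type donors to control for handling.
2. Film the exchanges, noting the genotype of each participant and every cell touching the group.
3. Separate events by whether mutant cells are parting, meeting or surrounding, and by whether one or both partners are mutant. This matters greatly, because an overall average dilutes positional effects.
4. When control exchanges have finished, score events as unchanged, stuck at a four-way vertex, completed or abnormally sorted.
5. Calculate failures divided by events scored per class. Compare with all-wild-type groups in those hosts and with your existing mutants.

Failures concentrated in mixed groups would suggest sensitivity to unequal adhesion. The supporting evidence comes from the fly eye, so your transplants must establish whether it holds in fish. Meanwhile, report only that intercalation proceeds when all cells lack the protein.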